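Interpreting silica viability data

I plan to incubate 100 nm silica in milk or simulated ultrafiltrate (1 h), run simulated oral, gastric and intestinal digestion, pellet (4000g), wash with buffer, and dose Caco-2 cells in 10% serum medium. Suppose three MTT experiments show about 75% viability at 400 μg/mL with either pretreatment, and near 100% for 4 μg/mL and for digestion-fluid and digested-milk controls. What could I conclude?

Your controls show that the digestion fluids and digested milk are harmless after processing, but they contain no silica to carry adsorbed bile salts or enzymes through the wash, so that route deserves a quick estimate. Solid 100 nm silica has roughly 30 m² of surface per gram. At 400 µg/mL, a generous coating of 1 to 2 mg/m² would deliver roughly 10 to 25 µg/mL of material. Even if all of it were bile salt, that is only about 20 to 50 µM, whereas harming Caco-2 cells generally takes hundreds of micromolar or more. Anionic bile salts also bind poorly to negatively charged silica, and your serum supplies both albumin and protease inhibitors. Carryover is therefore an unlikely explanation.

The spin could affect the dose, because single 100 nm particles sediment slowly at 4000g. Digestion salts, acid and proteins tend to agglomerate them, however, which helps recovery. Losses would make the true dose lower than stated without creating toxicity, so I would simply call the concentrations nominal.

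MTT also measures dye reduction, and particles can disturb the readout. Silica is neither coloured nor appreciably redox active, and its light scattering would tend to raise the apparent viability. Altered formazan handling could contribute, but nothing here suggests that it accounts for a quarter of the signal. The practical limit is that a 25% fall needn't mean that 25% of the cells died.

You could conclude that digested silica causes a modest reduction in Caco-2 viability as measured by MTT, about 25% at a nominal 400 µg/mL, with no detectable effect at 4 µg/mL. The effect is reasonably attributed to the particles, and milk gave no evident protection or enhancement relative to ultrafiltrate. These two doses don't locate the threshold, and you would need undigested particles to say whether digestion itself changes the toxicity.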